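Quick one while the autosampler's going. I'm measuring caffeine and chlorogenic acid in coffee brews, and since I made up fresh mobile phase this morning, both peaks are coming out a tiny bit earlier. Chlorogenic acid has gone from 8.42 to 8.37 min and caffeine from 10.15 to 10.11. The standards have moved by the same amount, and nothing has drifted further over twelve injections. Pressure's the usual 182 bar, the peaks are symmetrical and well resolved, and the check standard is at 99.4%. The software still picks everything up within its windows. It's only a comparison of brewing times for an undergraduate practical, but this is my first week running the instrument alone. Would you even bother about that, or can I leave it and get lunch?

Leave it running and get lunch. Those shifts are only about 0.6% for chlorogenic acid and 0.4% for caffeine, which is ordinary variation between batches of mobile phase. A very slight difference in the proportion of organic solvent is enough to move peaks by two or three seconds.

Your standards moved with the samples, so the peak assignments hold, and twelve steady injections show that the column has equilibrated. With normal pressure, good resolution and a check standard at 99.4%, there's no reason to remake the mobile phase, adjust the windows or rerun anything. Your comparison of brewing times won't be affected, and I'd say the same if these were research samples.

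Before you go, just take the usual glance to see that there's enough mobile phase for the remaining injections and room in the waste bottle. Flow rate multiplied by the remaining run time gives the volume you need, plus enough to keep the inlet filters covered. If the sequence will finish while you're out, add your lab's usual wash and standby method at the end.

When you're back, note the new batch and retention times in the logbook. You'll probably see a similar small step, in either direction, most times you make fresh mobile phase, and that record will soon show you what's normal for this instrument.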